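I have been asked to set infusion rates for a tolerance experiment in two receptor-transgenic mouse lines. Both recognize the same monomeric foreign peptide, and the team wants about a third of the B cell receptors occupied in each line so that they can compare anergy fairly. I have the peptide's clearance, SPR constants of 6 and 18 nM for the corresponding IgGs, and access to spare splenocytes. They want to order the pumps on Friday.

My rates depend on occupancy, and C/(C + KD) would tell me to triple one dose. But soluble IgG constants can misorder membrane receptors, even with monomeric antigen and matched expression. That is sparsely documented, yet I could create the very anergy difference they are seeking.

I'll first titrate peptide on both lines' B cells, gating on equal surface immunoglobulin, washing identically, and normalizing background-subtracted signals to saturation. An unlabeled-peptide chase will give half-lives and show whether washing loses much signal. Then I'll multiply clearance by the concentration giving one-third occupancy to get each provisional rate.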